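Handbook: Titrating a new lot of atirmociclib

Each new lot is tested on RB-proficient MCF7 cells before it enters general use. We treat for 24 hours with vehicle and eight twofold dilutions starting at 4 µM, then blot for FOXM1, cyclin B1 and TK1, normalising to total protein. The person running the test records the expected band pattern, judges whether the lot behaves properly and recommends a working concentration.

1. Check the range against all the drug's CDK targets. Its roughly 200- to 300-fold preference for CDK4 over CDK2 and CDK1 may be exhausted at micromolar doses.

2. Expect several 4 µM bands to lie between the mid-dose minimum and vehicle. Broader inhibition can trap cells in G2/M, where cyclin B1 and FOXM1 are high, so demanding steadily fading bands could fail a good lot.

3. Quantify replicates protein by protein, without a monotonic fit, because only some markers may rebound and their turning points can differ.

4. Collect matched DNA histograms, phospho-RB blots and cell counts. G1 arrest with low phospho-RB supports CDK4 action. A growing G2/M peak without proliferation suggests other targets, while resumed proliferation suggests escape or drug loss.

5. Test RB-deficient MDA-MB-468 cells and a more selective inhibitor, because the off-target account is only correlative and needs checking in our hands.

6. Recommend a G1-arresting concentration that spares the RB-deficient line, since substantial activity without RB cannot be assigned to CDK4 alone.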